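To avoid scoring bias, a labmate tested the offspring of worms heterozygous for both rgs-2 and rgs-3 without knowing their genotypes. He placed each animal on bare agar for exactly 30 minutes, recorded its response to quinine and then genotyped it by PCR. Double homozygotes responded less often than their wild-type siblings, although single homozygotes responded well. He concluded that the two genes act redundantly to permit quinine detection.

Blinding and sibling controls cannot correct for genotypes changing at different speeds. Single mutants move from weak avoidance to hypersensitivity by around half an hour off food, whereas doubles need about 45 to 60 minutes. His apparent defect could thus become an enhancement later. He should assign separate offspring to 10, 30, 45 and 60 minutes, test buffer, 1 mM and 10 mM quinine, and plot each genotype's difference from wild-type siblings at each time. Evidence for these timings is narrow, so he should continue longer if the differences keep rising before judging redundancy.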